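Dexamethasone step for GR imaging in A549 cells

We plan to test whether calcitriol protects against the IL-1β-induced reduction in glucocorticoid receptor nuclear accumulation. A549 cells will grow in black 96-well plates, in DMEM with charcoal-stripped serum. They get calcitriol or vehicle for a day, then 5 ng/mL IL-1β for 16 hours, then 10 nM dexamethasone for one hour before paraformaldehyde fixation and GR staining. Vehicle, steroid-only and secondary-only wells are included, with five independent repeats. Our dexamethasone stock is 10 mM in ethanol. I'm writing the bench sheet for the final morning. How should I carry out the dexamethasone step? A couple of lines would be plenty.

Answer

Going from 10 mM to 10 nM is a millionfold dilution, so you need intermediates with volumes you can pipette accurately. Ethanol could in principle disturb the cells, but if those intermediates are made in medium, the wells receive just 0.0001% from this stock, far too little to shift GR. Dexamethasone is also comfortably soluble at the concentrations involved.

Next comes the choice between replacing the medium and adding to it. A full change would withdraw calcitriol, IL-1β and whatever the cells have secreted overnight, while also cooling and disturbing them just before the readout. A small, warm addition leaves the pretreatments in place, and diluting them by a tenth for the last hour is harmless when every well gets the same volume.

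Could anything besides your dose put GR in the nucleus? Serum cortisol is the obvious candidate, but you are using stripped serum, and the vehicle wells will show any remaining background. Phenol red is mainly a concern for oestrogen receptor work. As for a dose so strong that it hides the IL-1β effect, 10 nM is near the receptor's half-occupancy range, and your steroid-only wells provide the comparison. An hour should bring accumulation close to its plateau, so a minute's spread across the plate hardly matters.

I'm confident the ordinary method will serve. Assuming 90 µL per well, the sheet can read: "Dilute 10 mM dexamethasone 10 µL into 990 µL of stripped-serum medium to give 100 µM, repeat to give 1 µM, then dilute 1:10 in warm medium to give 100 nM, mixing at each step. Add 10 µL per well without removing the medium (10 nM final), give no-steroid wells identically diluted ethanol, return to 37°C for 60 minutes, and fix in the order dosed." For any other well volume, add one ninth of what is already there.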